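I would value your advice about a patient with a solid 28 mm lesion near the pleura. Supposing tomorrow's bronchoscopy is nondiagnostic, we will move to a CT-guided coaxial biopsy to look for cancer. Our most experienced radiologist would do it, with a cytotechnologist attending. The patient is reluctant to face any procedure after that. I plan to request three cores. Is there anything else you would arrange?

Yes, arrange a cell block. Once the cores are out, and provided your patient is stable, have the radiologist draw on the introducer with a syringe and put aspirate into 10% formalin. No further needle is needed.

Cores leave about one in ten of these cancers undetected, sometimes despite looking adequate. The block is the weaker test, but it finds about half of those, bringing misses down to around one in twenty. Warn your patient that two negatives could still mean more investigation. Order both specimens now, and treat malignancy in either as diagnostic.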